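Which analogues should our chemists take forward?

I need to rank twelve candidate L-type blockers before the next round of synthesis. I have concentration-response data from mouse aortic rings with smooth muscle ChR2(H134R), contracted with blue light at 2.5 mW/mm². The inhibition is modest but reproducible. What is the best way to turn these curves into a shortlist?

Best answer: Normally you would rank fitted IC50 values, but at that brightness even complete block leaves most of the force, apparently because calcium enters through ChR2. Such light also alkalinizes the cells. Remeasure before choosing. Record tension against intensity with and without 1 µM nifedipine, find the brightest setting at which it removes at least 95% of contraction, and retest the analogues below that on fresh rings. Stay at or under 0.1 mW/mm² unless you verify stable intracellular pH. Rank those new curves, then confirm the leaders with calcium current recordings.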